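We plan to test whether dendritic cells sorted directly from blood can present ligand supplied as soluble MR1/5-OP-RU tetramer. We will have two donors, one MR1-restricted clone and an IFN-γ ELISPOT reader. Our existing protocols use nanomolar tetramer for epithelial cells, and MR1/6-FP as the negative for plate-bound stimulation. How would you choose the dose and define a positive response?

Be careful about carrying a negative control into a new format at a high dose. Inactivity depends on conditions, and a reference that starts producing the measured effect raises the bar that the treatment must clear. Stainless steel is a good example: it can leave a virus largely intact during brief drying but greatly reduce recovery during long wet contact, making an antiviral coating on it seem ineffective.

Your steel would be the 6-FP tetramer. If you defined positivity as some multiple of its count, and that count rose, you could wrongly decide that blood dendritic cells present badly.

With monocyte-derived dendritic cells, high concentrations of MR1/6-FP can activate a clone that ignores it plate-bound. The cause is unknown and the evidence covers one clone, so treat this as something to test in your sorted cells.

Run both tetramers at matched concentrations, from well below 0.1 pM to your intended maximum. Monocyte-derived cells give half-maximal responses around 0.2–1 pM, so the epithelial dose may be far too high. Define positivity against your sorted cells plus the clone without reagent, and graph 6-FP separately to expose any upturn. For each donor, pick a dose where 5-OP-RU is clearly positive but unsaturated and 6-FP still matches the reagent-free wells.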